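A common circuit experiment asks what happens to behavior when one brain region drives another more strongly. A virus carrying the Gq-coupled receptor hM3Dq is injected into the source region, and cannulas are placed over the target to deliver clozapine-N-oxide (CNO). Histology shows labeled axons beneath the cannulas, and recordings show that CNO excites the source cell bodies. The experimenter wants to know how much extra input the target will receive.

The usual reasoning equates greater excitability with greater output, but local CNO acts on terminals, where Gq signaling can raise or lower release.

An excitatory postsynaptic current (EPSC) is roughly N × p × q: release sites, release probability, and response per vesicle. Somatic firing measures none of these, so you must measure transmission directly.

Co-express channelrhodopsin with hM3Dq, wait about six weeks, and cut slices excluding the source cell bodies. Record submaximal light-evoked EPSCs for five stable minutes, add 10 μM CNO, and average the final five minutes. Test 100 × (CNO − baseline)/baseline two-sided, since either sign is possible.

Lower p leaves more vesicles for a second pulse 50 ms later. A smaller first EPSC with a higher second-to-first ratio therefore suggests reduced release. Channelrhodopsin-only controls should show neither change.

At rat ventromedial prefrontal inputs to basolateral amygdala, provisionally expect to lose about a third of the EPSC. Evidence is thin and mixed across laboratories, so call your manipulation activation only if your own synapse shows an increase.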